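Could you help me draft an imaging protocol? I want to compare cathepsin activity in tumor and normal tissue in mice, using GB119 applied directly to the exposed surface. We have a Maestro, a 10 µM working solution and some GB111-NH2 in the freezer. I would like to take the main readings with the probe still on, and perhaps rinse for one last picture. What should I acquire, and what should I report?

Give intact and activated GB119 their own reference spectra, and report only the activated component after unmixing. Until you rinse, unreacted probe contributes light that an ordinary Cy5 measurement includes. On mouse flank tumor, the activated form is both brighter and shifted in spectrum. The basis for that is slim, just one unquantified case, so the plan ends with a test of whether separating them is worthwhile.

1. Set excitation to 575–605 nm, the emission filter to 645 nm, and acquisition to 630–850 nm at 10 nm intervals. Collect spectra of untreated tissue and the stage.
2. Dispense your 10 µM solution in 2–3 µl drops. Build the intact reference from a tube of probe and from skin at the moment of application.
3. Build the activated reference from tumor when activation peaks, near 30 minutes. Correct both references by subtracting autofluorescence.
4. Unmix with all four spectra and measure activated signal in tumor and normal regions.
5. In parallel, treat a separate tumor site with probe and a 100-fold excess of GB111-NH2. Never take the intact reference here, because the block may be incomplete.

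Success means that signal builds on tumor, remains low on normal tissue and is held down by inhibitor. Expect that dose to lower the unwashed signal and to cut the final washed reading by about three quarters. Your rinse will itself remove a bit over half the activated signal from a live flank tumor, so compare washed only with washed.

A good inhibitor result lets you call the signal enzyme-dependent. You still couldn't say that of the shift, which might reflect solvent, concentration, nonspecific binding or tissue absorption. In that event, some intact probe inside tissue could be assigned to the activated component.

It remains to be shown that two probe spectra outperform one, so analyze your tumor, normal and inhibitor sites both ways. If they agree closely, report the baseline-subtracted single-spectrum result with its inhibitor control. If they don't, keep both components and report the activated one with that control.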